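A target behind a barrier can seem absent or unresponsive simply because the reagent does not get there.

Cultured human T cells, for example, can appear to lose the receptor TIM-3 while their total supply rises. Older cultures hold much of it internally, beyond antibodies applied to intact cells, so surface staining reverses the trend.

In walled algae, two dyes given together can enter different vesicles, as though sorted. The wall probably delays them unequally, and a long cold soak largely removes the difference. In both cases, access can be mistaken for biology.

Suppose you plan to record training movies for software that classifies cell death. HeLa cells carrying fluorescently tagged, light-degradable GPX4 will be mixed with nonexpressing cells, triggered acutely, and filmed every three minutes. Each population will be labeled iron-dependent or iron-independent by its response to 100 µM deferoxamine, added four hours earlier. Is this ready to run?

The labels assume that an external reagent samples the whole cell, although whatever it cannot reach will go uncounted. Deferoxamine, like the antibody, stays mostly outside. It can block spread to neighbors while triggered cells die, probably through intracellular iron, and these would be wrongly labeled iron-independent. Unlike the algal dyes, it cannot be relied on to catch up with time, and permeabilizing would kill the cells. Experience elsewhere is mixed, so check with a permeable chelator before assigning labels:

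1. Dissolve 2,2′-bipyridyl at 15.6 mg/mL in DMSO and dilute 1:1000 to 100 µM.
2. Add it 30–60 minutes before illumination and keep it present.
3. Run deferoxamine, 0.1% DMSO and unlit bipyridyl wells alongside.
4. Identify expressing cells beforehand, because their tag is degraded too.
5. Score the populations separately, taking bipyridyl rescue as support for iron dependence even where deferoxamine fails.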